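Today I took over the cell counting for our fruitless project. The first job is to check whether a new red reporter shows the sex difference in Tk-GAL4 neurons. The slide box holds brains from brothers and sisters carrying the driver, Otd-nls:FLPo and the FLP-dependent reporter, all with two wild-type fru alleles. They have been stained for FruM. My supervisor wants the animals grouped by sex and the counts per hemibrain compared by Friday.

Is sex enough to define the groups? It would not be if some sisters had been masculinized with fru^M. Then I would need to know the opposite allele, because fru^M over wild type gives only part of the male Tk-GAL4 set, while fru^M over fru^4-40 gives all of it, despite the same number of FruM-producing copies. I would also hesitate if the label relied on fru^FLP, which weakens the gene.

These flies, however, are all wild type at fru, and their recombinase is inserted elsewhere. There are no hidden allele combinations to separate, and a deficiency cross would add nothing to this reporter check. I can group by sex as requested.

I will code the slides, identify the cluster by its projections and FruM staining, and count both sides, making a note of faint cells. Each fly will contribute its mean per hemibrain to a straightforward two-group comparison. I expect around five or six of these cells in brothers and none in sisters. If that is what I see, I will report that the new line shows the dimorphism.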